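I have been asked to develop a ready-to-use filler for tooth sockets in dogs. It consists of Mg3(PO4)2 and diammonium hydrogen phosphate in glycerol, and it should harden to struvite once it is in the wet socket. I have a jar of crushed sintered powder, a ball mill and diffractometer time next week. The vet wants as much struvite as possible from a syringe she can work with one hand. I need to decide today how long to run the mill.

My instinct is to grind all afternoon for surface area. But where does the water come from? This paste contains none, so it all has to seep in as glycerol leaves. Struvite takes six crystal waters, while dittmarite gets by on one. If fine grains narrow the pores and harden into a skin, even a socket-sized plug could run short. At 3–4 µm I could lose nearly all my struvite to dittmarite and react no more powder. The paste could be harder to push, too.

So I will keep the powder coarse. I will sieve below 355 µm, dry-mill for about an hour, and confirm a median near 13 µm by laser diffraction in isopropanol.

If that handles badly, I will wet-mill a separate portion in ethanol to 3–4 µm, dry it, and substitute it for about a quarter of the Mg3(PO4)2. Small grains probably fill gaps and free glycerol for flow. They also help cohesion, but they cost struvite, so I want as few as the vet can work with. I will hold the salt at 20% of powder mass and the powder-to-liquid ratio at 2.95 g/mL, and record plateau force in her syringe. Merely emptying it proves little.

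After three and seven days in water at 37 °C, I will quantify struvite, dittmarite, newberyite and leftover Mg3(PO4)2 by Rietveld refinement. Bound water distorts weight percentages, so I will divide each by its molar mass and calculate conversion as P/(P + 3R), with P the summed moles of products and R the moles left over.

Stored syringes need force and phase checks too, since they can stiffen within weeks and later contain dittmarite. Dry ingredients and tight packaging may help.

The water explanation is an inference, and the evidence is narrow, so my own patterns must confirm the choice. I cannot assume that going above 13 µm helps, or that more struvite heals a socket better.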